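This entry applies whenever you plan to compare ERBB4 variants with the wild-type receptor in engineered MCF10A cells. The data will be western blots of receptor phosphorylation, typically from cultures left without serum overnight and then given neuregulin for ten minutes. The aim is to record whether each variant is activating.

1. Enter any match with wild type as "undetermined", because brief stimulation can conceal a real gain of function.
2. Culture those variants, wild type and the positive control S303F for eight days in 10% serum without EGF, with and without 50 ng/mL neuregulin-1β. This brings concealed differences out.
3. Probe phospho-ERBB4, total ERBB4 and a loading control, since extra receptor also strengthens the signal.
4. Compare phospho/total ratios with wild type in each medium. Record a higher ratio as supporting activation, and unchanged bands as "not detected in this model". If S303F also shows nothing, repeat the experiment.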